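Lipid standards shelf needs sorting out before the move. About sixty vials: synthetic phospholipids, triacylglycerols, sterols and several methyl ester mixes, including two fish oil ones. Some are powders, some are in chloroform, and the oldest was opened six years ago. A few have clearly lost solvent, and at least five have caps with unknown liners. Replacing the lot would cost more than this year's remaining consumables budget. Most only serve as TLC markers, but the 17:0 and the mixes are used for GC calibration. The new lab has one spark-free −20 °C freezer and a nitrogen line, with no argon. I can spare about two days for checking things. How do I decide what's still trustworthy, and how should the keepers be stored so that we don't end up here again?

Sort by use and unsaturation, and spend your checking time on the GC standards. A TLC marker only needs to give the right spot, whereas a calibrant needs a trustworthy concentration or composition.

On day one, discard anything yellowed, gummy or unidentifiable, then run the markers on TLC, loading generously. Use chloroform/methanol/water (65:25:4) for phospholipids and hexane/diethyl ether/acetic acid (80:20:1) for neutral lipids. Keep those giving one spot without appreciable streaking, lysolipid or free fatty acid. Solvent loss alone doesn't disqualify a marker.

On day two, run the mixes on GC against their certificates. Falling 20:5 and 22:6 relative to the saturates suggests oxidation, while extra peaks may come from liners. Remake the 17:0 stock from weighed powder and check its purity. Spend what you can on one fresh fish oil mix, which also lets you distinguish degradation from injector discrimination. Demote calibrants that have lost solvent to retention markers.

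Store keepers at −20 °C in glass with new PTFE-lined caps, flushed with nitrogen, which is perfectly adequate. Split calibrants and polyunsaturated lipids into small aliquots, adding about 0.01% BHT where it won't interfere. Let vials reach room temperature before opening.

Date everything and recheck annually. Weigh calibrant vials before storage and again before use, so that evaporation becomes obvious.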